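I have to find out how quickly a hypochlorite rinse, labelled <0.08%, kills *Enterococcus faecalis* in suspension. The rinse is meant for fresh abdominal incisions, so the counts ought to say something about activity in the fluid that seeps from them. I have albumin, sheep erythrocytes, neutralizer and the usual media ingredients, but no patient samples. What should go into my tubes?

I should use peptone broth plus low albumin. Against equally diluted acute exudate, low albumin alone exaggerates this rinse's killing by several log10, while albumin with erythrocytes understates it despite having similar total protein.

I'll suspend the cells in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2), hold one volume with one of 3 g/L albumin for two minutes, and add eight of rinse.

The approximate match is known for *Staphylococcus aureus* and *Pseudomonas aeruginosa*, so I'm extrapolating. I'll say so, and run with final concentrations of 2 g/L peptone and 0.3 g/L albumin.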